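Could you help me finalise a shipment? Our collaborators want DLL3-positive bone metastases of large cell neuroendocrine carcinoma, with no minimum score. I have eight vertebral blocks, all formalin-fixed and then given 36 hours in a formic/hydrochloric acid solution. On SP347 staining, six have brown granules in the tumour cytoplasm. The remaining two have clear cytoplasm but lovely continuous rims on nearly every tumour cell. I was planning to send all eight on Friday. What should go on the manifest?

Strong acid applied for that long can add SP347 staining to the membranes of negative cells, while also dimming the cytoplasmic granules that mark true expression. Surviving colour therefore does not prove positivity.

Ship the six granular cases, noting their processing. Keep the two rimmed cases back as "indeterminate, possible decalcification artefact", neither positive nor negative, regardless of how many cells stain. Seek undecalcified tumour from those lesions and let its stain decide. Only limited cell-line evidence supports this caution, so also run a known negative through your 36-hour treatment and look for rims.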